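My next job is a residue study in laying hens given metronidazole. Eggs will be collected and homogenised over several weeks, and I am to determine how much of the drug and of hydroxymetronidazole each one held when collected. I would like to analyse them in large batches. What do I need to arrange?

I should freeze every homogenate promptly at −20 °C and book analysis within a month of its collection, while both compounds are still stable. Letting batches build up in the fridge would be easier, but a month there typically removes more than half the parent and around three quarters of the metabolite, and small residues can drop out of detection. Internal standards added at extraction cannot reveal what has already gone. If anything reaches me after weeks of refrigeration, I will report positives as minimum values and negatives as inconclusive. First I will reserve freezer space.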